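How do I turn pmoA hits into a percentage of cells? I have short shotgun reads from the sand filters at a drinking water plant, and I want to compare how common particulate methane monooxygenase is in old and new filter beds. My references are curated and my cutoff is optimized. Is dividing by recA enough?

Normalizing cannot remove reads from other proteins, which can pass good cutoffs and distort both your percentage and your comparison. Count pmoB and pmoC too. For each subunit, take hits ÷ length ÷ mean copies per carrier, noting that pmoC often has extras. Divide by hits ÷ length averaged over several universal single-copy genes.

Look for matching values, taxa and old-versus-new trends across all three. Disagreement could mean false matches or missing references, so check suspect reads against a general protein database. If it remains unresolved, report all three, leaning toward the lower, taxonomically sensible estimates.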